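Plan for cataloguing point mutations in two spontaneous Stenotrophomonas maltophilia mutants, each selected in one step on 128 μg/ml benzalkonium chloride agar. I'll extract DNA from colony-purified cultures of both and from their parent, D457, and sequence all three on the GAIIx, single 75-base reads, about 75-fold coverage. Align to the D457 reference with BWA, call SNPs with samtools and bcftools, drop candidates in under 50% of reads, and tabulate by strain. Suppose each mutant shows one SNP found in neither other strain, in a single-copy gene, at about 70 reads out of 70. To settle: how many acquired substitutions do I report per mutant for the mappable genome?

Let's set the expected number of real changes beside the ways you could miscount. The genome is about 4.8 Mb, and at very roughly 10⁻¹⁰ to 10⁻⁹ substitutions per base per generation, it gains 0.0005 to 0.005 per generation. Over perhaps 50 to 100 generations of growth and purification, that gives a few hundredths to half a passenger mutation per lineage. One selected change with no passengers is therefore an ordinary outcome.

Could the call be an artefact or inherited? Even at 1% error per base, you would expect fewer than one wrong read among 70, whereas you have about 70 agreeing. Systematic errors and misalignment can produce convincing calls, but they should recur in the other strains processed identically, and a single-copy gene offers little scope for mismapping. A difference between your parent stock and the reference should likewise appear in all three. Just confirm that the parent and the other mutant have good reference-base coverage at each site, since an absent call could otherwise mean absent data. A rare mutant already in the parent culture before plating would still have acquired its substitution relative to D457.

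Could you be missing others? In a purified haploid clone, a fixed substitution should approach 100% of reads, comfortably above your 50% cutoff. The high GC content will make coverage uneven, but depth would have to fall roughly tenfold from your average before calling became doubtful. That should affect only a small fraction of unique sequence, with correspondingly little chance of hiding a second change.

Report one acquired substitution per mutant in the mappable genome, and state the fraction adequately covered in all three strains. That count does not cover indels, insertion sequences, amplifications or unresolved repeats, and each SNP remains a candidate cause of resistance until tested genetically.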